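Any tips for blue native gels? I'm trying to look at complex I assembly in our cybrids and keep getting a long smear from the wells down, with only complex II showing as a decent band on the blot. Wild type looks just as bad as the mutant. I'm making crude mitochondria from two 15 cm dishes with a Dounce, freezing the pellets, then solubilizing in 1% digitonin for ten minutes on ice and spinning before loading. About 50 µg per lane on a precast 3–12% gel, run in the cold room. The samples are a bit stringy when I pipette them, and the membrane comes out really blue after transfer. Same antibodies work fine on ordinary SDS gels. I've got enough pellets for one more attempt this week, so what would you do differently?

Stringy samples point to nuclear DNA, probably compounded by incomplete solubilization. Both smear large complexes while little complex II escapes. For your remaining attempt, I'd do this:

1. Resuspend the thawed pellets in low-salt buffer with EDTA-free protease inhibitors, 2 mM magnesium chloride and Benzonase at about 0.5 U/µl. Leave on ice for 30 minutes, or until no longer stringy, then pellet and wash.
2. Measure protein and dose detergent by mass. I'd use DDM at 2–2.5 g/g for 20 minutes on ice, which gives a cleaner complex I band. Digitonin at 4–8 g/g is better for supercomplexes; 50 µg in 20 µl of 1% is already at the bottom of that range.
3. Spin at 20,000 g for 30 minutes at 4°C, leaving the pellet well alone.
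4. Add G-250 to a quarter of the detergent concentration and load 20–25 µg.
5. Switch from dark to light blue cathode buffer a third of the way down, since excess dye competes with protein for the membrane.
6. Transfer to PVDF, fix in 8% acetic acid, then destain with methanol and rinse before blocking.

Run wild type in both detergents, with spare lanes for an in-gel NADH/NBT activity stain. Sharp purple bands with a poor blot implicate transfer or hidden epitopes, so try another subunit antibody. If both still smear, use fresh mitochondria next, with gentler Douncing and two 800 g spins to clear nuclei.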